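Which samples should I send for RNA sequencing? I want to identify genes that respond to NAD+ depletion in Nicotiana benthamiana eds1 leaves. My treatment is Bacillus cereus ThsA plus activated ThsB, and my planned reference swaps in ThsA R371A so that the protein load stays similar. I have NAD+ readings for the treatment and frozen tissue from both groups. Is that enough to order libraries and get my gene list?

First measure NAD+ in leaves expressing R371A alone and wild-type ThsA alone, at about 40 hours and at comparable protein levels. If the mutant depletes more, your reference contains an autoactive NADase.

That is likely here. R371A alters the pocket of the SLOG domain, which seems to suppress the enzyme in addition to detecting signal. In this host, the mutant can cause depletion by itself and kill the patch in roughly five days, although tissue may look fine at an early harvest. You would be comparing two depleted samples, so the genes you want could cancel out. More replicates would not recover them.

I would infiltrate again, using catalytically dead N112A plus activated ThsB as the main reference. Dilute ThsB until it causes no depletion or death alone, and verify that the reference matches empty vector for NAD+. Add wild-type ThsA plus catalytic-glutamate mutant ThsB to identify signal-dependent changes, bearing in mind that resting ThsA lowers NAD+ a little. Don't just switch pocket residues, since other substitutions can misbehave too. Order libraries once you have NAD+ values for every group.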